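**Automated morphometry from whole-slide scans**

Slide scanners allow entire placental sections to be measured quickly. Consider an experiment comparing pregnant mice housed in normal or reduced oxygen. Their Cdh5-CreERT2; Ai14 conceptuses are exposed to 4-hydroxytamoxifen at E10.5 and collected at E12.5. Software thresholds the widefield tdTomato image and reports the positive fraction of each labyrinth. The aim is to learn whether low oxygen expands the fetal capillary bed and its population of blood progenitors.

Reporting the red fraction as capillary area would overstate the fetal vasculature and could present a trophoblast response as vessel growth. The driver labels cells bordering both circulations, probably because trophoblast also expresses Cdh5. Adjusting the threshold cannot reliably remove this real signal, and breeding Cre through the father does not prevent it.

Begin with the expected anatomy. On the maternal side, sinusoidal giant cells and syncytiotrophoblast I carry tdTomato. Syncytiotrophoblast II forms an unlabeled sheet beneath them. On the fetal side, most endothelial cells and approximately 70% of hematopoietic progenitors are positive. Exclude the decidua, where invasive trophoblast adds signal around vessels.

Next, check the induction date. Samples pulsed at E7.5 cannot be pooled with these. They have few labeled labyrinth endothelial cells or progenitors, although most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast are marked.

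Before batch processing, examine sections from both oxygen groups on a confocal microscope, which can separate the thin layers. Combine tdTomato with MCT1 for layer I and MCT4 for layer II. Both are necessary, since lack of overlap with MCT4 says nothing about other trophoblast. Fluorescence on the maternal face of the MCT4 band should match MCT1 or cells with very large nuclei.

Then make the essential change: scan adjacent sections stained for CD34 or Endomucin, and divide the vessel area they define by labyrinth area. Identify progenitors by nuclear RUNX, c-Kit, and location within a fetal vessel, since c-Kit with tdTomato also selects giant cells. Report labeling efficiency separately, as double-positive cells divided by all marker-positive cells, using length or area for syncytia.

Finally, interpret cautiously. Red progenitors may have aortic origins, and reporter activity does not prove recombination of other alleles. The supporting evidence is limited and supplies no correction factor, so repeat the validation whenever dose, stage, reporter, or driver line changes.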